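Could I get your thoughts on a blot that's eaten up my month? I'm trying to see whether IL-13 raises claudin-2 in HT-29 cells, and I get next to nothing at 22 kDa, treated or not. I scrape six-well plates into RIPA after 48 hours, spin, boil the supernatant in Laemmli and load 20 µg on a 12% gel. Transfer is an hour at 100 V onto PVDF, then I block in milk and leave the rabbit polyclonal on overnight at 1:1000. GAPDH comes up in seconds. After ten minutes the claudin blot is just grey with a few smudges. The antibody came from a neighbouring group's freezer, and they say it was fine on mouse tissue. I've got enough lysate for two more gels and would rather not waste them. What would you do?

I'd leave your lysate in the freezer and test the antibody on positive controls first. It is my main suspect, since working on mouse tissue doesn't establish that it detects human claudin-2 or that this aliquot is still good. Next come low expression in your HT-29 cells, then losses during preparation or transfer.

1. Check the datasheet for human reactivity and western blot use, and confirm that your anti-rabbit secondary works. If your GAPDH antibody is mouse, it hasn't tested that.

2. Run the neighbours' mouse lysate, or mouse kidney, beside a human positive such as Caco-2 or claudin-2-transfected cells. If only mouse works, buy an antibody validated on human samples. If neither works with sound detection reagents, replace it too. If both work, look to your samples.

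3. Transfer that gel to 0.2 µm PVDF in 20% methanol for 45 to 60 minutes, and check the 20 kDa region with Ponceau. Use fresh, sensitive ECL and four five-minute TBST washes. A grey film at ten minutes mostly reflects a long exposure with little signal.

4. Meanwhile, treat fresh cells with 10 to 50 ng/mL IL-13 and run CLDN2 qPCR at 24 hours. Check phospho-STAT6 at 30 minutes to show that the cytokine is active. HT-29 stocks vary, and much of the IL-13 work used the HT-29/B6 subclone.

5. Lyse parallel wells at 48 hours directly in about 150 µL of 2% SDS buffer and sonicate, because junctional claudins can be lost in the RIPA pellet. Compare 37°C for 30 minutes with boiling, which can aggregate them.

Once the human control gives a clean band, spend one of your gels on 40 to 50 µg per lane with that control alongside. If only the fresh SDS lysate works, switch to that preparation. If transcript and protein both stay near the floor despite a STAT6 response, move to T84 or HT-29/B6 cells rather than giving this blot another month.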